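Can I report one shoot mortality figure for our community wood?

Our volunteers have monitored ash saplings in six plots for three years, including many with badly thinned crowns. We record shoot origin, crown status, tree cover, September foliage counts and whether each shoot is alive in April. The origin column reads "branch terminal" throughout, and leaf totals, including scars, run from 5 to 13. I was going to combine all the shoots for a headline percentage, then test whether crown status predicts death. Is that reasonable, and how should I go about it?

Your plan is sound. A combined figure becomes misleading when the sample includes very vigorous shoots, usually collar sprouts with more than 20 leaves on saplings whose crowns have largely died. They can fare far better than ordinary shoots and pull down the damage estimate for the sickest trees. Your shoots are all branch terminals and top out at 13 leaves, so you need no separate class or correction.

Here is how I would do it.

1. Go through the April notes and set any shoot killed by girdling below its annual growth to missing. Its own leaves may have had nothing to do with its death.
2. Divide deaths by the number of shoots with a usable spring outcome. Give this for each year and overall, and describe it as annual mortality of branch shoots on your monitored saplings.
3. Use the September counts of total leaves, necrotic leaves and scars to calculate necrosis and defoliation. Graph the results by plot and year to catch entry errors.
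4. Fit a binomial model for logit(necrosis probability), using crown status and tree cover as predictors. Include random effects for tree and plot-by-year, because shoots sharing a tree or a local season are not independent.
5. Link it to a binomial model for logit(mortality probability), with the same terms plus necrosis probability and defoliation. Report the crown status odds ratio with its interval.
6. Next season, replace dead shoots with other ordinary branch shoots and dead saplings with symptomatic ones, so that the sample stays comparable.

Do not be surprised if trees with dieback have about the same leaf necrosis as their healthy-looking neighbours but several times the odds of shoot death. That is normal for the kind of shoot you tagged. Present your headline as a measure of damage, since these scores say little about how many spores the wood produces.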